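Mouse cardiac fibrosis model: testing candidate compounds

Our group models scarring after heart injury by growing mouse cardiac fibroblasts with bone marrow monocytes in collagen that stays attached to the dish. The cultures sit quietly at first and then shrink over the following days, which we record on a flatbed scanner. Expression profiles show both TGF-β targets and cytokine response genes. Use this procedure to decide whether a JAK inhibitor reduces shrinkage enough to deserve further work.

Always include cultures that receive their first dose after a drug-free day. In fibroblast–monocyte gels, tofacitinib can appear inactive when present from the outset yet prevent most contraction when introduced at 24 h. TGF-β receptor blockade has the reverse timing. Evidence for this is sparse and may not transfer to mouse heart cells, so test the schedule.

1. Record untreated kinetics first, because doses must fall within the lag. The times below assume onset near 48 h. Polarized macrophages can shorten the course and conditioned medium can lengthen it, so spread additions across the lag you observe.
2. Pour 250 µL gels without drug into 48-well plates, starting with about 200,000 fibroblasts and one million monocytes each. Set for 1 h at 37°C, overlay with 750 µL medium and start the clock. All groups then begin alike.
3. Split each animal's cells into vehicle, early and delayed triplicates, so that animal differences cannot mimic timing effects.
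4. Prepare fibroblast-only gels to check dependence on monocytes, and co-cultures with 5 µM SB-505124 from 0 h to check that inhibition is detectable.
5. At 0 h, give early wells 10 µL of 100 µM tofacitinib and the other two groups vehicle. Counting the gel volume, this makes about 1 µM.
6. At 24 h, confirm that vehicle gels have not moved, then dose delayed wells and give the rest vehicle. Do not aspirate, as that discards accumulated cytokines.
7. If cells allow, dose an extra group at both times. Inhibition here and in delayed wells suggests that a lone early dose fades. Inhibition only in delayed wells implicates early exposure. Either is possible, so this group never replaces the delayed one.
8. Scan daily and score 72 h contraction as 100 × (uncontracted area − final area) / uncontracted area. Pair means by animal, since wells are technical replicates, and treat delayed versus vehicle as primary.
9. Before dropping the compound, confirm reduced phospho-STAT3 in companion gels. A negative means little if the pathway stayed active.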